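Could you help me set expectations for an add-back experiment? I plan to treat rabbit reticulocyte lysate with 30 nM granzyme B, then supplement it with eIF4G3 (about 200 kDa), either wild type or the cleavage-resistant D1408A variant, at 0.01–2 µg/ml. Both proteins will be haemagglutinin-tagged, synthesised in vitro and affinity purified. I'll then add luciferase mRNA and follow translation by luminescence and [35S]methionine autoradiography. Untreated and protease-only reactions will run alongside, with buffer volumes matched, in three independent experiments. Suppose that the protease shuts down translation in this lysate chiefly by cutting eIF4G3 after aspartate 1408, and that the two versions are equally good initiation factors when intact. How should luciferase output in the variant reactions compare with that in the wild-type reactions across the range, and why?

The variant should rescue translation better, because it survives while the remaining granzyme B cuts added wild-type protein. Could it instead rescue by inhibiting the protease? At 200 kDa, your range is roughly 0.05–10 nM against 30 nM enzyme, so even perfect one-to-one binding would leave at least two-thirds active. D1408A also removes the aspartate that granzyme B recognises, making tight binding unlikely.

Factor replacement therefore holds. Expect both versions to sit near the protease-only level at the lowest doses, with the variant pulling ahead as the dose rises, in both luminescence and band intensity. Wild type may rescue modestly at the top, and the variant need not reach untreated output.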